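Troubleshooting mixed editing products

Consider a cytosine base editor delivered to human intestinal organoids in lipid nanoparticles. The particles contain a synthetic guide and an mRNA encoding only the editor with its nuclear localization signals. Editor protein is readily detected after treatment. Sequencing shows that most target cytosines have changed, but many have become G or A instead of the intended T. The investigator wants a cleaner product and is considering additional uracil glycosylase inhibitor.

Testing additional inhibitor is the appropriate next step. When editors travel as Gag fusions in murine leukemia virus-like particles, native Gag codons can restrict supply, so packaging should be checked before repair is blamed. This mRNA encodes no Gag, which excludes that explanation.

The mixed products suggest that deamination occurs and the resulting uracil is then excised. Hold editor and guide doses constant, titrate inhibitor mRNA, and balance total RNA with a control transcript. Sequence replicate cultures, and select the lowest dose that improves the C-to-T share adequately while preserving viability.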